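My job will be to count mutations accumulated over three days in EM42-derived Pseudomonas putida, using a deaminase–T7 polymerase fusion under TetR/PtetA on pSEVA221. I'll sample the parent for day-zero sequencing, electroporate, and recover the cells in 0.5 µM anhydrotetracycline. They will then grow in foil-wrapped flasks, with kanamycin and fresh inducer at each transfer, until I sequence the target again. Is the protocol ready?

Most people would ask about light destroying the inducer, but the foil deals with that.

An inducible mutator makes me look at the baseline, since machinery that is only held in check can act before the clock starts. This cassette, regulated in E. coli, can be nearly fully active in this strain without inducer. Tet results differ among labs, so anyone relying on repression should test their own construct.

But a false zero requires the machinery to be present. My day-zero cells have no plasmid, and the clock starts when it enters. There is no uninduced waiting period in which it could act.

I'll go ahead as written: sample the parent, transform, grow for three days, and count the changes relative to day zero.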